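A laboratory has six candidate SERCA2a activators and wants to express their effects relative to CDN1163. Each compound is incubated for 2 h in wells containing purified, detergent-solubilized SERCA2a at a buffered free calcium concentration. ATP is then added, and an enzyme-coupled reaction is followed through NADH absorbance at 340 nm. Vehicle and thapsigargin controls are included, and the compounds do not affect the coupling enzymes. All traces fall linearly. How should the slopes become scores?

Each ATP hydrolyzed consumes one NADH, so the rate of absorbance loss is proportional to ATP turnover. Subtracting the rate with thapsigargin leaves SERCA's rate, v. A compound's effect is therefore v − v(vehicle), and its relative effect is 100 × [v − v(vehicle)] / [v(CDN1163) − v(vehicle)].

Such scaling becomes doubtful for caffeine responses in intact HL-1 cells, where CDN1163 also slows cytosolic calcium clearance and may inflate the reference peak. These wells contain purified enzyme, with no cytosol to clear. Use the formula as written, stating the CDN1163 concentration.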